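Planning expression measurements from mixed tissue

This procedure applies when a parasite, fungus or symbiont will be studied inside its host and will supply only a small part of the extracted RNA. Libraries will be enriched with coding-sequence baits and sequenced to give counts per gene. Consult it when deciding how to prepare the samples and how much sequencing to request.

1. Split the RNA before making libraries. Reserve total RNA for bacteria and untailed transcripts, which poly(A) selection would lose.

2. Default to poly(A) selection for Brugia malayi in mosquitoes. Despite the baits, total RNA brings abundant rRNA through and demands around two to six times more sequencing. One workable recipe selects from 1,000 ng of RNA and hybridizes 200 ng of library at 65 °C for 24 hours.

3. Pilot any eukaryotic target, because results vary by laboratory. Shallowly sequence a total RNA capture from the lowest-burden sample.

4. Align to host and targets together, keeping multimappers, because discarding them conceals repeated rRNA loci. Omit genes overlapping rRNA so they cannot inflate coding counts.

5. Estimate the reads needed as desired coding counts / (target-mapped fraction × coding fraction), since only part of the target's reads will be useful.

6. Choose the prep from that estimate. If the depth is affordable, use total RNA. If rRNA puts it out of reach, capture a poly(A)-selected aliquot and switch if it performs better. If neither works well, investigate target abundance, the bait panel and the annotation.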